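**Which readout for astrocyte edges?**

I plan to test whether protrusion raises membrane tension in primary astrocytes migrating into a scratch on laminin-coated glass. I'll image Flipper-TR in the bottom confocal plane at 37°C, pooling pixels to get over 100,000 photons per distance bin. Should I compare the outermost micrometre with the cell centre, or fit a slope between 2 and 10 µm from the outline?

**Best answer**

Noisy fits are the usual worry, but your photon count is ample. I'd look instead at whether your sample includes things merely adjacent to its target, because their signal gets assigned to it. Loose pigment accompanying a purified photosynthetic complex, for instance, can pass for a change in its built-in pigments.

Your outermost bin probably includes unattached membrane bending up from the glass. That could make any edge look tense, protruding or not.

In cell lines on glass, adhered membrane reads about 0.25 ns shorter than free membrane, and even retracting edges carry an actin-independent rim of 1–2 µm. Protrusion adds a roughly linear decline over about 10 µm. I suspect astrocytes are similar, so choose the slope and check. Profile shape-matched astrocytes in 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. A rim should persist while the long slope disappears. Subtract that profile, and start your fit where it flattens.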